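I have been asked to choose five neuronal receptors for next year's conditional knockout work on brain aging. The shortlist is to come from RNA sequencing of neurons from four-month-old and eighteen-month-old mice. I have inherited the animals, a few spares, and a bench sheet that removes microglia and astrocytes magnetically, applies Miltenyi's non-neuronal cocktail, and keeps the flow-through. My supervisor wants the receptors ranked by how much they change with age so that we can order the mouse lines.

My ranking only works if the RNA comes from neurons. The cocktail is capable of 90% purity or higher, but the tube collects whatever the magnet misses, sometimes including plenty of endothelium or oligodendrocytes. If their share shifts with age, a vascular receptor could top my list, and we would spend a year deleting it from the wrong cells. I will start with the spares.

1. I will pellet the ACSA-2-negative cells at 300 × g for 10 minutes at 4°C and resuspend them in 80 µL of ice-cold DPBS with calcium, magnesium and 0.5% BSA.
2. I will add 20 µL of cocktail for 5 minutes and then, without washing, 20 µL of anti-biotin beads for 12 minutes, both at 2–8°C.
3. I will top up to 500 µL, load a rinsed LS column in the magnet, and keep the flow-through plus two 1 mL washes.
4. I will run RT-qPCR for neurons (Map2, Tubb3), endothelium (Pecam1, Cldn5), oligodendrocytes (Olig2), pericytes (Kcnj8, Rgs5) and other glia (Aif1, Gfap).
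5. Should endothelium show up, I will include 10 µL of CD31 MicroBeads with the anti-biotin beads. Should oligodendrocytes show up, I will try taking them out with anti-O4 beads before the cocktail. Neither addition targets pericytes.
6. The CD31 benefit is poorly documented and other labs' experience is mixed, so I will split a suspension and treat only half. Each cycle gained in Ct(Cldn5) − Ct(Map2) means roughly half the relative endothelial signal. If contamination lingers, I will titrate the beads while tracking neuron loss.
7. I will measure cells and RNA, since I could get tens of thousands of neurons or upwards of several hundred thousand. If I am short of about 100 ng, both ages get low-input 3′-end libraries with unique molecular identifiers.

Only then will I sequence and rank, remembering that rare receptor transcripts may go undetected. If we need neuronal subtypes fairly represented, I will propose sorting nuclei.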